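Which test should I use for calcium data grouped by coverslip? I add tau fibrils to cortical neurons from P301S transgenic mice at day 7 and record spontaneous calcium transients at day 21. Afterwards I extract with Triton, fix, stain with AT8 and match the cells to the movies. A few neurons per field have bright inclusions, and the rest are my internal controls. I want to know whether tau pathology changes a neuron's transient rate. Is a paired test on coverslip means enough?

Before choosing a test, check your controls. Extraction can remove widespread diffuse and punctate AT8 signal induced by seeding, so your negative cells may be affected too. If a fraction f of them is equally impaired, you measure (1 − f) times the true effect. With half impaired, you lose half the difference.

The evidence for this pattern is thin and labs' results are mixed, so test it in your cultures.

1. Pilot seeded and unseeded P301S coverslips. Fix in 4% paraformaldehyde without detergent, then permeabilise and stain for AT8 and a neuronal marker. If negative neurons are scarce, reduce the seed dose or incubation time.
2. Record seeded and unseeded cultures of both P301S and wild-type neurons.
3. If AT8 separated the pilot groups, stain recorded coverslips that way, and extract sisters to confirm insoluble aggregates. If it did not, as can happen with viral overexpression, score inclusions blind using MC1, pFTAA or extraction, and skip steps 5 and 6.
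4. Image somata and neurites sensitively enough to catch faint signal, adding a lower exposure for inclusions. Use identical settings across conditions.
5. Derive thresholds for somatic intensity, neuritic intensity and puncta density from identically processed unseeded P301S neurons. Their 95th to 99th percentiles are unvalidated but reasonable starting points.
6. Without seeing the calcium data, score cells as inclusion-bearing (dense somatic aggregates), early-pathology (signal above baseline without inclusions) or apparently unaffected (within baseline in the soma and every traceable process).
7. Compare classes within coverslips. If the pilot succeeded, also relate transient rate to continuous AT8 burden.

Whichever stain you use, vary the thresholds and check that negative neighbours behave like unseeded P301S neurons. A deficit could mean either undetected pathology or network effects. If negative cells remain too rare, use unseeded cultures as your reference, although that cannot establish cell autonomy.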